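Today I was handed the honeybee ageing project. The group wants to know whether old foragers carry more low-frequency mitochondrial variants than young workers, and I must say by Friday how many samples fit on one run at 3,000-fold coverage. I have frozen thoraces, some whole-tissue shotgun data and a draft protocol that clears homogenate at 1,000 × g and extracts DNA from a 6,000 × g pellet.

My sample count depends on the mitochondrial read fraction, so I need to settle the prep first. That pellet worries me. In moths it catches nuclear DNA left over from the slow spin and is no improvement on whole thorax. If bees are similar, I would miss my coverage target, and nuclear copies of mitochondrial sequence could pass for rare variants.

I'll treat that spin as cleanup and pellet its supernatant at 13,000 × g. One moth species is thin support, so I'll split spare cleared homogenate across cleanup spins of 2,000, 4,000, 6,000 and 8,000 × g, keeping all spins to 10 minutes at 4 °C.

For both pellets, I'll divide the mitochondrial-to-nuclear qPCR ratio by the homogenate's to get E. I want the best final E that still yields a library.

With baseline read fraction p, I expect f = Ep/(1 − p + Ep). Samples per run then equal usable bases × f/(3,000 × mitochondrial genome length). Since qPCR may flatter the prep, Friday's number stays provisional until I measure f in a pilot library.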